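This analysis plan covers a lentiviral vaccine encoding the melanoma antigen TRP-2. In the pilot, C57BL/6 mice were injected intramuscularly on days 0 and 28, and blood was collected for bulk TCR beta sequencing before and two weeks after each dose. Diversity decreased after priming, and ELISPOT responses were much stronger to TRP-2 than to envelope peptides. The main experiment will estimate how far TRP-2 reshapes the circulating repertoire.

A simple comparison with baseline could assign TRP-2 a decline that would have occurred without it. Empty lentiviral vector can itself cut diversity roughly tenfold, and envelope ELISPOT, which samples one cytokine and few targets, can miss the expansions responsible.

The primary contrast will therefore be vaccine versus empty vector, produced identically and given at the same dose, by the same route, on the same days. Both arms will be sequenced at every bleed and downsampled equally. We will derive D = exp(−Σ p ln p) from clonotype frequencies p and compare per-mouse log10(D_after/D_before). Only an additional change in vaccinated mice will count toward TRP-2.

Because diversity may fall equally despite a real antigen response, secondary endpoints will be the summed frequency of clonotypes exceeding 1% and recurrent V/J biases, both judged against variation among mice. Candidates will be checked in multimer-sorted cells, and ELISPOT will be reported separately.

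Prior evidence is sparse and leaves the control decline unexplained, so a buffer-only arm will measure handling and time effects.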